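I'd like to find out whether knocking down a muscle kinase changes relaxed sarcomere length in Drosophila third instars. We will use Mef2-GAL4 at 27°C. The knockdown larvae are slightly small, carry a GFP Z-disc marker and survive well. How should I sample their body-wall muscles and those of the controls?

Your groups differ in size as well as genotype, and a measure that responds to both can pass one off as the other. Hearing researchers meet this when listeners call a falling tone "rising" because it is high overall.

Bigger third instars can have longer sarcomeres, so your knockdown could show a false shortening defect. Not every lab finds this, so first plot sarcomere length against fibre length within each genotype.

Use one muscle, such as VL3, pinned consistently and measured between its attachments. Before the main experiment, fix a fibre-length window where the groups overlap, perhaps 400–500 µm. Avoid Tubby controls, whose sarcomeres are short, and test crawling, because inactivity can lengthen them. Then compare per-larva averages using only fibres inside that window.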